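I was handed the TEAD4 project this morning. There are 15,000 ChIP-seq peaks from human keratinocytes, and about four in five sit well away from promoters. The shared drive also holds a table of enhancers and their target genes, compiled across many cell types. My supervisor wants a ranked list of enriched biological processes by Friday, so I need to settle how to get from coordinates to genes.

Distance alone would miss enhancers that act beyond the next gene, so I want that table. But if I use only the peaks it covers, its gaps will cost me real signal and erase the gain. I will therefore use its targets for linked distal peaks and the nearest start site for everything else, including peaks within 5 kb of one. I won't expand the enhancers to 1 kb, as that usually backfires. Before running Poly-Enrich to handle unequal assigned lengths, I will verify that all 15,000 peaks have a gene.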